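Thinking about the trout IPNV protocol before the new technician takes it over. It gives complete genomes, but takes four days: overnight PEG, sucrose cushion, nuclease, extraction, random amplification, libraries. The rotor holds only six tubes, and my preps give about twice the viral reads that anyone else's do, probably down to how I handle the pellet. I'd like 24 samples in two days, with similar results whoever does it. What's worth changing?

I'd drop both the PEG and the sucrose cushion. Cultured IPNV usually reaches high enough titers to sequence straight from supernatant, and that removes the overnight step, the rotor limit and the dependence on my pellet handling.

On day one, I'd clarify at about 3,000 g for 10 minutes, treat 200 µl with Benzonase and 2 mM magnesium for an hour at 37 °C, and extract on columns or beads. Lysis should include proteinase K, because the genome is covalently bound to VP1. I'd denature the dsRNA with the primer at 95 °C for three to five minutes, snap-chill it, then reverse transcribe and amplify. Day two is for libraries and loading.

The viral fraction will probably fall, but the genome is only about 6 kb. Even 1% of 500,000 read pairs gives roughly 200-fold coverage at 2 × 150.

Before switching, the technician and I should each run the same six previously sequenced isolates, including weak ones, plus a blank. I'll judge by complete coverage of both segments and agreement between us.

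If weak samples fall short, I'll first sequence deeper, then try 100 kDa centrifugal filters before the nuclease, which also avoids a pellet. The old method can stay as a rescue, with my resuspension volume, soak time and pipetting written down.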